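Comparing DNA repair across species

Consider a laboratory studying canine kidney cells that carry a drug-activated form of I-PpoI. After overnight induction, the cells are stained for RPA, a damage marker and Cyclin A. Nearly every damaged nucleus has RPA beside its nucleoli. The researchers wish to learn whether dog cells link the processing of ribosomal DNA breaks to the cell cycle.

Images like these record the outcome of many hours in which repaired sites can be cut again. In human cells given I-PpoI mRNA, resection is mainly an S/G2 event for 2 hours and extends to G1 at around 4. An overnight endpoint can thus look uniform even when the onset is tightly regulated.

The solution is to watch the onset. Begin with fixations at 0, 1, 2, 4 and 6 hours after induction, adjusting as needed, since human mRNA timings may not transfer. In each Cyclin A group, plot the proportion of damaged cells whose RPA, inside or bordering nucleoli, exceeds an inactive-enzyme control. The decisive sample is the earliest with clear, comparable γH2AX in both groups and detectable RPA in S/G2. Dependence on CtIP and phosphorylation of RPA2 at Ser4/Ser8 confirm resection.

Early separation followed by convergence indicates that prompt resection is stage dependent. The subsequent G1 response is a distinct finding. It may reflect break persistence or merely slower resection, and timing alone cannot decide between them.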